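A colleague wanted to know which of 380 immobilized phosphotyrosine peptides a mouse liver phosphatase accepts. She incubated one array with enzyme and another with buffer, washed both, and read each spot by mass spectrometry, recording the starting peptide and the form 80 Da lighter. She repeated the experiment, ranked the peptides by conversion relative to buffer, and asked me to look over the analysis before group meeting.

Her comparison is sound, and she can present the ranking.

Comparing enzyme with buffer becomes unreliable when activity is inferred from lost antibody staining. A spot can then fade because protein is sitting on the peptide and keeping the antibody away, with the phosphate still attached. Such experiments need checks for retained enzyme and a separate demonstration that product forms.

Here the readout is mass, and the peak 80 Da below the starting peptide is the dephosphorylated product itself. Enzyme that merely stuck to a spot would not create that peak. There is no reason to add urea stripping or to stain for bound protein.

She should carry on as usual. For each spot, she divides the product peak area by the sum of the product and starting peak areas, subtracts the corresponding buffer value, and checks that the repeats agree. The two forms may ionize differently, so exact percentages would need calibration. The peptides at the top are the enzyme's preferred substrates among those she offered.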